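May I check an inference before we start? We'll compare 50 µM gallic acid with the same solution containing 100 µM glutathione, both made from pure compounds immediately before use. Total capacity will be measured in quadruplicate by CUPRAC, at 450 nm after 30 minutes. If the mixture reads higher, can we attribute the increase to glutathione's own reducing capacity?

Air oxidation of the glutathione stock is the usual worry, but making it just before use takes care of that.

You are assigning a difference to one ingredient, which fails if that ingredient also changes its partner's response. In FRAP it would fail badly: a barely detectable thiol at your ratio can double a phenol's signal or worse, probably through follow-on reactions of the oxidised phenol. You would then credit glutathione with an assay artefact.

That error requires an assay in which the two responses don't add. You are using CUPRAC, where pure phenols and small thiols like these are additive within about 5%. So yes, an increase clearly beyond that margin and your replicate scatter represents glutathione's contribution in this assay. Run it as planned, subtract the gallic acid reading, and report the difference.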